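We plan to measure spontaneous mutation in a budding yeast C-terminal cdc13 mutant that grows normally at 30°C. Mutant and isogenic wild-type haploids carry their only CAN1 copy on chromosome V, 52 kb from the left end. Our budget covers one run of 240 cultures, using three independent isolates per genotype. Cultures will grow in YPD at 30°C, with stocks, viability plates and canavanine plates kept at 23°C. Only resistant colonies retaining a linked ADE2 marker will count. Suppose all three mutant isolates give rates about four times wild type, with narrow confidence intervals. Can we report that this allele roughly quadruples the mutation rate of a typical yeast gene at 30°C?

With 120 cultures per genotype, you should easily resolve a fourfold difference, and agreement among three isolates makes a stray background mutator unlikely. Requiring ADE2 removes most arm losses, provided it lies distal to CAN1. Plating at 23°C matters little, since nearly all the divisions before selection occur at 30°C.

The harder issue is location. Cdc13 protects telomeres, and its failure exposes single-stranded DNA that can extend tens of kilobases inward. That DNA can be damaged and then filled in, leaving a point mutation with ADE2 intact. Only about 14% of the genome lies within 52 kb of an end, and a typical gene is roughly 200 kb away.

Could this happen often enough at your reporter? At roughly 4 kb per hour, resection would take about 13 hours to reach it, so it cannot be routine in a strain that grows normally. But quadrupling a rate near 2 × 10⁻⁷ takes only six extra mutations per ten million divisions. If exposed DNA mutates a hundred to a thousand times faster, a range I am recalling only approximately, exposure and recovery in 0.3–3% of divisions would suffice. Independent failures that frequent at all 32 telomeres would probably slow growth visibly. However, if several ends fail together in a small subpopulation, the lower part of that range could pass unnoticed. A local effect therefore remains plausible, and all three isolates would reproduce it.

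As designed, the experiment would support a fourfold increase at this locus, with a real risk of overstating the effect on a typical gene. Before your single run, build matching strains with the sole CAN1 copy and its marker several hundred kilobases from either telomere, and give them half the cultures. Sixty cultures per genotype and position will still resolve a fourfold change. Make the broader claim only if the internal reporter rises similarly.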